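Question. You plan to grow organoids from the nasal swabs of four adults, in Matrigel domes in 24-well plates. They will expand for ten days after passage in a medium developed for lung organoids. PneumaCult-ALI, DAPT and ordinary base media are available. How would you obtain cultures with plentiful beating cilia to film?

Model answer. The culture method comes from one tissue and is being applied to another. A borrowed method can depend on a shape that the original tissue adopts unprompted, and structures that project inward probably need a cavity to grow into.

Here the cilia face the lumen. Lung organoids expand hollow, but nasal ones can stay mostly solid, so switching straight to differentiation medium may leave little to film.

I would open the lumens first, with four days in Advanced DMEM/F-12 containing only 1% each of HEPES, GlutaMAX and penicillin/streptomycin, refreshed on day 2. Laboratories' results are mixed, so I would check that hollow organoids are commoner and their lumens larger than on day 0. I would then feed complete PneumaCult-ALI plus 10 µM DAPT every other day, and look for beating 6–10 days later, scoring all organoids.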